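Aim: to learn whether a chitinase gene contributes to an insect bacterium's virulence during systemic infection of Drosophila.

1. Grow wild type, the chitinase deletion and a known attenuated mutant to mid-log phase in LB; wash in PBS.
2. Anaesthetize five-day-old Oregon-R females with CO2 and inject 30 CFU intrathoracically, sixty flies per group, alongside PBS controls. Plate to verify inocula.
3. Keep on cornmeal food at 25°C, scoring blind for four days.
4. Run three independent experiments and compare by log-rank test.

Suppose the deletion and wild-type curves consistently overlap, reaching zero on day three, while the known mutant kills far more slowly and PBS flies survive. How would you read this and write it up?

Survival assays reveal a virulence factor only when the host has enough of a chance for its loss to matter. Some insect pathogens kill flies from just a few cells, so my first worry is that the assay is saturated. Is 30 CFU actually low for this bacterium? It kills every fly, so we do not know how far above the lethal threshold it lies. A mildly impaired strain might still overwhelm the host on much the same schedule. The known mutant shows only that a severe defect is visible. A modest one is likeliest to show where some flies can resist infection.

Would fewer cells be too erratic? At a mean of 10 CFU, sampling variation is about a third and virtually every fly receives bacteria. At 3 CFU, about one in twenty receives none, so there is some room to go down.

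For now I would write, "No difference was detected at 30 CFU, a fully lethal dose." Before calling the gene dispensable, I would titrate wild type downward, starting at 10 CFU, until roughly 5–10% of flies survive. I would then compare the strains at that dose and threefold above it, plating inocula as before and reporting both time to death and final survival.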